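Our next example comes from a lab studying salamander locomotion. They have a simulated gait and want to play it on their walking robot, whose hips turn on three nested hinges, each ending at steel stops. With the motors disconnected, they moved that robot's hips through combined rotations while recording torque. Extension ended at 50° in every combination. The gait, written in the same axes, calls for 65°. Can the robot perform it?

Think about when a passive range deserves suspicion. If you measure a few ligament-only cadavers and apply their limits to a living animal, you are moving between individuals. You have probably also stopped early to protect delicate tissue, and you may have fixed together bones that move in life. Under those conditions a real walk can lie outside your measurements, and a gap of 15° would not settle anything. You would want bone poses from living animals.

Now look at what ends the movement here. It is a steel stop, on the very machine that will do the walking. There is no second individual with different anatomy, and the endpoint does not depend on how much load someone dared to put on a ligament. The measured limit is the working limit, so we can make the ordinary comparison.

First, express every frame of the gait as the three hinge angles, using the robot's own zero positions. Second, compare each angle with that hinge's lower and upper stops. Third, subtract to find the violation. Here, 65° minus 50° leaves 15°, far more than the error of any sensible angle sensor. Fourth, mark all the frames affected, so that the modeller can see which part of the stride needs changing.

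The answer is that this robot cannot perform the gait as written. Put its limits into the simulator as hard constraints, set slightly inside the stops to allow for control error, and solve for a new gait. Check every frame again, make sure the legs clear the body, and run it slowly before going to full speed.

You have no reason to widen the limits or wait for X-ray films of an animal. Commanding 65° would simply drive the hinge into the steel.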